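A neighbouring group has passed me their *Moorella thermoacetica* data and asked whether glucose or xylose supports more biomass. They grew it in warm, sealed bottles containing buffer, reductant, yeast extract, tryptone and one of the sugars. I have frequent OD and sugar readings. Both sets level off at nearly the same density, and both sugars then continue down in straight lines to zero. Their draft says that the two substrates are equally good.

I cannot endorse that yet. Growth faded while sugar was still being used steadily, so the matching densities may simply measure a nutrient shared by both broths. Iron is my first suspect. Another acetogen, *Clostridium ljungdahlii*, makes only around three-fifths as much biomass in standard yeast extract, tryptone and fructose medium as with 20 µM iron(II) added. I cannot assume that dose transfers.

I will ask for a control free of sugar, plus bottles doubling each complex ingredient and both, to see whether the straight decline starts later. One preculture should then seed individual nutrient additions, with iron offered as two salts at equal concentration. No response would turn me towards pH or product inhibition.

If iron helps, we will titrate it. Refixation makes CO₂ awkward here, so I will fit sugar consumed at the onset of constant uptake as a + b × dose, then try (total sugar − a)/b. Once uptake accelerates until each sugar is exhausted, we can compare the densities.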